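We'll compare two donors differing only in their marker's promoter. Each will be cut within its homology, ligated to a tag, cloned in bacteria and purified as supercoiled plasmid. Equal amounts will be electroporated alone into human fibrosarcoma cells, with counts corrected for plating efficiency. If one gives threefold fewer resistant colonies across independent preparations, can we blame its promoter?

Unequal killing by the pulse would be the first concern, but your plating correction covers that.

A digest before delivery, followed by a threefold shortfall, does sound familiar. Donors that enter fibrosarcoma cells already open can give that much less integration than circles cleaved inside, and poorer targeting, perhaps because exposed ends invite degradation.

For that to operate, though, the DNA must still be linear when it enters. Your cuts are sealed during cloning, and both donors arrive as closed circles. The ordinary reading holds: that promoter yields fewer resistant colonies under your selection. Run the comparison as designed and keep the better donor.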